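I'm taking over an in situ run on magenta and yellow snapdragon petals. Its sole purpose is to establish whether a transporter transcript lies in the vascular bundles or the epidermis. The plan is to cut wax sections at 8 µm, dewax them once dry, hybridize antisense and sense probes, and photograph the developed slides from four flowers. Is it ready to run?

Nothing gets recorded until all the treatments are over, which makes me wonder what might still be readable partway through. Signals often withstand more than we credit. One protein complex grips spliced RNA even in a detergent expected to dislodge it.

These petals may well keep their colours in wax, and lose them during dewaxing and hybridization. If I were comparing expression with a colour boundary, I'd have to photograph the sections first or forfeit my best reference.

But I'm distinguishing vascular bundles from epidermis, and I can recognise both by position and cell shape on the finished slide. Knowing which cells were magenta couldn't change that assignment. The plan is ready, so I'll dewax on schedule, develop both probes for the same time, and score each tissue from the final photographs.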